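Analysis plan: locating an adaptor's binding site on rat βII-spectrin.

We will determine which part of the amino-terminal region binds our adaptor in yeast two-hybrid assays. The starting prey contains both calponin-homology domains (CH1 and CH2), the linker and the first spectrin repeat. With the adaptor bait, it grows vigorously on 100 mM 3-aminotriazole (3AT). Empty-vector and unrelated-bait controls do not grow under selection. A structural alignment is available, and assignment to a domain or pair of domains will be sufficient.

Fragments will be cut at ordinary domain boundaries. That design can mislead when a retained domain carries an element that suppresses binding, as the first CH2 helix can in β-spectrins. An untested, weak or negative region would therefore call for an additional prey beginning after that helix. Our starting prey contains both CH1 and the helix and already gives a strong, bait-dependent signal, so neither is hiding this interaction. No cut within CH2 is needed.

We will clone CH1, CH2, the CH1–CH2 pair, the first repeat, and CH2 through the first repeat. The two-domain fragments will retain their linkers to cover sites that cross a junction. Each will be plated beside the starting prey on 0, 1, 2, 5, 10, 50, 100 and 200 mM 3AT, with an empty-bait control.

Binding will be assigned to the smallest fragment that supports reproducible, bait-dependent growth. Negative fragments will be interpreted only after immunoblotting confirms expression. We will report 3AT tolerance as a ranking, without converting it to affinity, and assess cellular relevance separately.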